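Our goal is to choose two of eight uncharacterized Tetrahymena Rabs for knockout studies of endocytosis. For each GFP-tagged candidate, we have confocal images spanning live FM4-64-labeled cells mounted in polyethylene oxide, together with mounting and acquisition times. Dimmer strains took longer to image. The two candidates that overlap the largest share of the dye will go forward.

Before ranking, we will inspect every cell's dye images with GFP hidden and retain only cells with few or no large, vesicle-filled bodies, applying one rule to all strains. These apparent multivesicular phagosomes take up FM4-64 and arise increasingly during immobilization, especially in polyethylene oxide. If they lack the Rab and hold half the measured dye, the score would halve, so a slowly imaged candidate could wrongly lose its place. Since this bias is predicted rather than measured, we will plot scores against mount age. Strains left with too few cells will be reimaged on fresh slides before we choose knockouts.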